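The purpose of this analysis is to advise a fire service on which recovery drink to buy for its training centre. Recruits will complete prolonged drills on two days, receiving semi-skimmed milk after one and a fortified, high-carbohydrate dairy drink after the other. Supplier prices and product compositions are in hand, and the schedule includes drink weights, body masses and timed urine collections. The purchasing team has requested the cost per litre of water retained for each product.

Water that fails to appear in urine has not necessarily stayed in the body. Following strenuous work, a concentrated dairy drink may be incompletely absorbed and increase stool water, including in recruits with no history of lactose intolerance. Omitting this loss would understate its cost per litre and could award the contract wrongly.

1. Staff will weigh all stools separately from urine for at least four hours after each product, record zero when none is passed, and follow up on later diarrhoea.
2. Net water will equal water from drinks and food, less urine, stool water, sweat and respiratory losses. Drink solids will be excluded.
3. Stool water will be calculated at both 75% and 90% of stool mass.
4. Cost per litre will equal mean serving cost divided by mean net litres under each assumption. Each recruit's paired balances will also be shown, since a few large losses can drive the mean.

If the cheaper product changes between assumptions, we will report the cost ranking as undecided. Existing evidence is too limited to justify an automatic penalty for the fortified product.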